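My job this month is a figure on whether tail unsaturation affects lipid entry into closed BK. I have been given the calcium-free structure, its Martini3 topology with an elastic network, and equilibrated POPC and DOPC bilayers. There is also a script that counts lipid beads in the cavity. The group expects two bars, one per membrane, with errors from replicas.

Two bars would assume that solvating the structure gives me the closed state. At atomic resolution this cavity usually narrows, sheds water and takes in tails. With my network it may remain full of water and hold only a few headgroups. Any gap between POPC and DOPC could then belong to that wet state alone, since drying can raise occupancy steeply and level out composition effects.

So I need four bars, with each lipid simulated wet and dry. I will strip out the cavity water for the dry pair and keep it away with a sphere that lipids cannot feel. Water at distance r from the cavity centre pays ½k(R − r)² inside radius R and nothing outside. Short trials starting from 1.1 nm will settle R and k. All systems get backbone restraints near 1 kJ/mol/nm² to keep the pore aligned.

The script must also separate water, heads and tails. Support for this comes from one channel and one network, so I must see whether my own gap persists. Forced drying will not tell me how often BK dewets.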